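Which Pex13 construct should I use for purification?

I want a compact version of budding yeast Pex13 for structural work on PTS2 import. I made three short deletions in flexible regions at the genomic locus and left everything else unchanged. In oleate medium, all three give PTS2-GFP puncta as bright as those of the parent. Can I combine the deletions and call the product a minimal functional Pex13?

Best answer: You could end up purifying a protein that lacks part of the mechanism you want to see. Yeast has enough spare Pex7, the reusable PTS2 carrier, to keep puncta bright even when transport is impaired. Retest with less Pex7 before choosing.

Insert a tetracycline-responsive riboswitch just upstream of the PEX7 start codon in the parent, each deletion and the combined construct. Induce these, their native-expression counterparts and a PEX7 knockout for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline. Aim for a matched tenfold reduction on immunoblots, easing repression if the parent stops importing. That target rests on limited evidence, so trust your calibration.

Compare peroxisome-to-cytosol fluorescence for PTS2 and a PTS1 control at both levels. Keep any region whose loss selectively impairs PTS2 import when Pex7 is scarce.

Also clear native-expression lysates at 2,000g, spin at 20,000g, and compare pelleted with total Pex7. Enrichment over the parent suggests trapping, which is another reason to keep that region.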